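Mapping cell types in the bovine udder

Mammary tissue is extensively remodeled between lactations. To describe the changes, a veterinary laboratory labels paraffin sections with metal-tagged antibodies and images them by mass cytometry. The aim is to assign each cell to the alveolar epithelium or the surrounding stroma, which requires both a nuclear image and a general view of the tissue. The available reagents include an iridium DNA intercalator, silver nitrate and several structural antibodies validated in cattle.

Two metals that are cleanly separated by a detector can still precipitate together on a slide. When silver nitrate follows an iridium intercalator, flakes containing both can form at silver concentrations as low as 10 µM. They imitate nuclei, add false signal to both channels and make silver and iridium correlate across cells. Silver may nevertheless stain whole cells, so recognizable alveoli are no assurance of a sound preparation. Because the flakes themselves hold iridium, excluding silver from the analysis cannot repair the nuclear image.

The essential measure is therefore to omit silver from any section stained with iridium. Follow antibody incubation with two washes in Tris-buffered saline (TBS), ten minutes in intercalator and a single five-minute TBS wash. Remove salts with a quick dip in doubly distilled water, and leave the section at room temperature overnight to dry.

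The general view is then assembled from antibody channels. Choose cytoplasmic, membrane and matrix markers that jointly cover the gland, for example pan-cytokeratin, CD44 and fibronectin. Transform each to (intensity − low)/(high − low), where low is that channel's 0.5th percentile and high is its 99.5th. Set negative values to zero and values above one to one. Average the well-stained channels, and segment using this average together with the nuclear image.

To verify the preparation, inspect channel overlays for shared flakes and compute Pearson correlations between mean intensities per cell. Iridium should agree with a separate nuclear label such as histone H3. Locate the source of any unexpected correlation in the images before giving it a biological meaning.

The incompatibility rests on practical observation, and its extent and mechanism are unsettled. Neither further dilution nor chloride removal is an established remedy. A laboratory that requires silver should test each stain singly and both together on spare sections, beginning near 10 µM silver after a water wash. The pairing is acceptable only with no flakes and an intact nuclear pattern.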